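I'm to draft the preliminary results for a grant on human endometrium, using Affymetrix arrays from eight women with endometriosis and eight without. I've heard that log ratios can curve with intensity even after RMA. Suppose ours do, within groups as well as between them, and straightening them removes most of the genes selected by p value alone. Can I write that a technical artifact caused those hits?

I can write that it is the likely cause. Curvature among replicates points toward the measurement, though some between-group curvature could be real, abundance-dependent change that straightening erases too.

I can say outright that RMA can leave skew and that correcting it can remove most hits lacking a fold-change threshold. I'll show difference-versus-average plots and describe the correction: subtracting each array's lowess trend, fitted on the same 5,000 rank-invariant probe sets. Flatness afterward comes from the fitting, so it validates no gene. I'll build the grant on the survivors and budget externally standardized qPCR for important losses.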